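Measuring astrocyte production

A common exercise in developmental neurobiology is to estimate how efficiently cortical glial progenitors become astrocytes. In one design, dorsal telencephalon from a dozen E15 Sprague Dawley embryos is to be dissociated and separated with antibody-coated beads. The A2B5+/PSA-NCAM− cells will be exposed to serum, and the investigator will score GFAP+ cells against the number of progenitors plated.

Such counts arise from whichever cells the antibodies collect, regardless of lineage. In embryonic rat spinal cord, the A2B5+/PSA-NCAM− profile identifies glial progenitors. In dorsal telencephalon, a subset of neurons shares it, and roughly three in four sorted cells express βIII-tubulin even at E15, the best age for isolation. Counting them all as progenitors understates astrocyte output per progenitor.

The sort must therefore be completed by selective culture. Cells are grown on fibronectin/laminin for seven days, with two passages, in DMEM-F12 supplemented with Bottenstein–Sato additives and 10 ng/mL bFGF. The choice of factor matters: neuronal survival is poor with bFGF but is maintained when PDGF-AA replaces it. By the end of the week, staining no longer detects neurons, and the preparation is properly described as culture-selected progenitors.

For the astrocyte measurement, stain a day-seven sample, expecting A2B5, nestin and Sox2 to persist and βIII-tubulin to be absent. Then replate a known number of cells, allow two days in bFGF, and score GFAP after six days in 2% FBS.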